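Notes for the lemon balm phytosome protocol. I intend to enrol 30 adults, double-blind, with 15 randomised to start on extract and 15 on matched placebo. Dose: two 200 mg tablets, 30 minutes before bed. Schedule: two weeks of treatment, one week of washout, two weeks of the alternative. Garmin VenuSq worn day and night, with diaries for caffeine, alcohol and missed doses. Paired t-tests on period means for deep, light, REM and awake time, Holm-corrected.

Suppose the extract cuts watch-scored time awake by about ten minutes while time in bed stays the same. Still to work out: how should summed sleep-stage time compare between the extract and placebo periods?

I am relying on a watch, so I should ask what its scoring assumes. Wrist sleep tracking was developed largely on ordinary adult sleepers, in whom stillness and pulse patterns track sleep reasonably well. Would adults taking lemon balm still have those properties? A mild calming extract could make quiet wakefulness look like sleep, but I would not expect it to disrupt scoring as a strong cardiac drug might. In any case, minutes misclassified that way still enter the watch's sleep total, so this affects the physiological interpretation without changing the sum.

The accounting also needs the scored window to follow time in bed. The watch detects its own sleep onset and final waking, so those boundaries would have to shrink by about ten minutes to erase the gain. Nothing here suggests that, and the exported timestamps will show it.

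Could the extract outlast the washout? Its main phenolic constituents clear over hours to a day or so, making a week ample even with improved absorption. A lingering improvement in sleep habits is possible, but it would probably only shrink the contrast slightly, and the ten-minute difference is already given.

I therefore expect deep plus light plus REM time to be about ten minutes longer per night on extract than on placebo. If I include awake time, the totals should be equal. The gain may be spread across stages so that none individually passes Holm correction, and it is the same finding as reduced wakefulness, so I would not count it as independent confirmation.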